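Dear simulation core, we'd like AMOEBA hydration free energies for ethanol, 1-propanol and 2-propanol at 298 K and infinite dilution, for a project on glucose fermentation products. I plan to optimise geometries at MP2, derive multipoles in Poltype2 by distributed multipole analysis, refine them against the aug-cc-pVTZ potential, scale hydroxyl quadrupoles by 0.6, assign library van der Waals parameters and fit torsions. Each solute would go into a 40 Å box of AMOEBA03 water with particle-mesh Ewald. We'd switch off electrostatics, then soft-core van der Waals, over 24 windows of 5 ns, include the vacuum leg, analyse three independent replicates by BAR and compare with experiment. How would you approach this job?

Let's follow one alcohol through the calculation and see where a step could change more than we intend. Scaling the hydroxyl quadrupoles stands out, because it moves us away from the gas-phase potential we have just fitted. However, the 0.6 factor is the usual AMOEBA treatment for alcohols, intended to improve hydrogen bonding, and it suits the library van der Waals parameters and AMOEBA03 water. The order also works: scaling once after refinement means the fit cannot undo it, and fitting torsions last lets them reflect the final nonbonded terms.

Next we can ask what the periodic box adds. A 40 Å cube holds roughly 2,100 waters and comfortably accommodates normal cutoffs. The solutes are small and neutral, so Ewald summation brings no net-charge artefact, and interactions with their images should be negligible. One solute per box therefore represents infinite dilution well.

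Switching off electrostatics can also remove intramolecular interactions, including polarisation, but the vacuum leg accounts for that. Softening van der Waals repulsion lets water overlap the solute, which could make induced dipoles diverge. Here the multipoles and polarisabilities are already off by that stage, so the danger does not arise.

Could we trap a conformer? The slowest relevant motion is probably rotation about the central bond of 1-propanol. With a barrier of roughly 3 to 4 kcal/mol, it should cross many times in 5 ns. Twenty-four windows should also give BAR ample overlap for molecules this small. Finally, fermentation broth differs from pure water, but the requested quantity is a hydration free energy, which has a direct experimental counterpart.

I would run the job as planned. The remaining risk is ordinary force-field error, roughly half a kcal/mol, which the comparison with experiment will reveal. I am fairly confident that nothing in this protocol needs changing.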